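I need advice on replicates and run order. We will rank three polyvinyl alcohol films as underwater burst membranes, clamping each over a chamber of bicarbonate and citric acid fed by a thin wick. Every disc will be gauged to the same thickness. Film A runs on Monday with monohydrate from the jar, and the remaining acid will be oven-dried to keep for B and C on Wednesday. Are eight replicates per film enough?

Uneven thickness would be most people's concern, and your gauging removes it. More troubling is that you are measuring the strength of something water attacks, using a pressure source whose speed may differ between groups. A specimen that decays during a test scores lower when loaded slowly, and replication only makes that bias more precise.

With just a wick to supply liquid, the acid's crystal water may contribute much of the early reaction. Lacquered gelatin capsules lose well over half their burst pressure when that water is removed, probably because the outlet spends longer softening. Your films and chambers are different, so this is only a suspicion, but polyvinyl alcohol also weakens when wet. B and C could soak for longer than A, and A could win on the strength of its powder.

Before settling the number, run one film with dried and undried acid, five chambers each, and plot burst pressure against time immersed. If I am right, the dried charges should cluster at longer times and lower pressures. Either way, use one acid preparation for the whole ranking. I would leave it undried, and mix and heat-seal single charges in foil at 15–19% relative humidity. Stored charges may still fire more slowly, so test all three films on both days in random order, with day as a block. Start with four discs per film per day, and add more if the pilot's scatter demands it.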